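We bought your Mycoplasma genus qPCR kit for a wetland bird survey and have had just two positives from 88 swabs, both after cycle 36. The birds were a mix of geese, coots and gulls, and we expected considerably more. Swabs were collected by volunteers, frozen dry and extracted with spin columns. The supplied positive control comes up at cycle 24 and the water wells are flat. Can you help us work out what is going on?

I suspect too little amplifiable DNA is reaching the reaction, through inhibition, poor swab recovery or the site swabbed. Your controls show that the PCR works, but they don't test sampling or extraction, so I wouldn't report this as low prevalence yet.

Check inhibition first, as it's quick and is common with cloacal or faecal material. Spike equal amounts of positive control into water and about eight extracts, including both positives, each neat and diluted 1:10. A delay of more than about two cycles that shrinks on dilution indicates inhibitors. Use diluted extracts or an inhibitor removal column if so.

On the same extracts, run an avian housekeeping gene assay. Weak or absent signal without inhibition points to light swabbing, thawing or extraction losses, and sorting results by volunteer may show a pattern. For remaining swabs, vortex and digest the whole tip in lysis buffer with proteinase K, add carrier RNA and elute in 50 µl. Include a blank and a swab spiked with known positive material.

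Ask the volunteers which site they swabbed, too. Healthy wild geese carry mycoplasmas mainly in the cloaca, so throat swabs can miss most carriers even with plenty of host DNA, and those geese would need cloacal sampling. Don't assume the same for coots and gulls, as choanal or oropharyngeal swabs are generally best for respiratory mycoplasmas. Next time, take both sites with flocked swabs straight into separate tubes of lysis buffer.

If host DNA amplifies well and the site was suitable, the next suspect is assay coverage. Wild birds carry diverse, often undescribed mycoplasmas that a genus assay can miss. Ask us to confirm coverage of species such as M. anseris, M. anatis and M. anserisalpingitidis, and test about 20 extracts with an independent genus 16S PCR, sequencing any bands. If that finds mycoplasmas we missed, use it for the survey.

Treat the two late positives as provisional, since trace contamination can look the same. Repeat them in triplicate alongside extraction blanks, and confirm by sequencing if possible.

If all these checks pass, the low rate may be real for these birds and this season. Report it by species and swab site, as carriage varies considerably.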